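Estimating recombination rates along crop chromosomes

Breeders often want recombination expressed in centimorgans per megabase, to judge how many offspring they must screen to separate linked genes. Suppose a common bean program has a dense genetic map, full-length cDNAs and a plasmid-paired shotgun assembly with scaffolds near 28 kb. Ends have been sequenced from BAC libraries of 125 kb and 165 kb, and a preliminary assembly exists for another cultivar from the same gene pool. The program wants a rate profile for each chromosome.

A read pair connects the scaffolds holding its two ends without identifying those in between. When inserts are four to six scaffolds long, neighbors tend to end up in separate, interleaved chains, each treating the others' DNA as gaps. Physical length is then counted repeatedly, and a region assembled at twice its true length shows half its true recombination rate. Dense BAC ends do not prevent this, and fingerprint maps lack the resolution to correct it. Global position solvers are unproven here, with insert sizes varying by about a scaffold's length.

Sound rates therefore require intermediate links before BAC links. Build the coordinates as follows, with at least two items of evidence behind each join.

1. Apply the plasmid libraries from shortest to longest, and compare the resulting scaffolds with the BAC inserts. Unless they are approaching that size, bridge them.
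2. Obtain an independent assembly of a close, collinear relative. The preliminary cultivar draft can serve, because separate assemblies mostly break at different points. Otherwise, substitute 40 kb fosmid ends for the next two steps.
3. Align the two, with an identity threshold based on single-copy divergence. Use dynamic programming to chain strong hits into unique anchors, allowing short interruptions for polymorphic repeats.
4. Connect scaffolds anchored one after another on a single scaffold of the relative. Carry over order, orientation and approximate gap lengths, but no nucleotides.
5. Introduce the 125 kb and then the 165 kb pairs, and anchor to the map.
6. Estimate genome size from the initial scaffolds plus unassembled reads, and investigate any large surplus in span. Count cDNAs aligning whole to mapped sequence, and confirm that the unplaced remainder is gene poor.
7. Plot centimorgans against megabases. Conflicts common to both independent assemblies suggest map errors. Once conflicts are resolved, the local slope gives the rate.

Treat fine-scale rates cautiously, since borrowed gaps describe the relative and borrowed order may hide rearrangements. The approach rests on limited experience in rice, which makes these checks necessary in bean.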